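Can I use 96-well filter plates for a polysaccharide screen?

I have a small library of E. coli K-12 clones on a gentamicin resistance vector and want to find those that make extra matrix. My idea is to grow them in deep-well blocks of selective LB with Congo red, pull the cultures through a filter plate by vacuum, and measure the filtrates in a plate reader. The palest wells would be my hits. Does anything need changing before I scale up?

Filtering can work, but take the gentamicin out of the dye medium. It can precipitate Congo red, probably by pairing with the negatively charged dye. A filter catches precipitate along with cells, just as a centrifuge pellets both, so a pale well need not mean extra matrix. Selective medium in the reference wells won't dependably fix that. You would still have less dissolved dye to work with, and each clone might influence precipitation differently.

Here is how I would run it.

1. Try a sterile pilot plate. Incubate dye medium with and without each supplement, filter it, and look for red deposits or faded filtrates. This is worth doing because the gentamicin effect rests on a qualitative observation in LB. Compare filtered and unfiltered medium too, since membranes can adsorb dye.
2. Raise the starter block under selection. Spin it down, remove the broth, and resuspend in LB alone.
3. Seed the clones and empty-vector controls at a common density, such as OD600 0.05, in LB with 40 µg/mL Congo red and any inducer. No well gets gentamicin.
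4. Give each block some cell-free dye wells, and grow an undyed copy of every clone, again without the drug.
5. Let the blocks stand in the same incubator, then break up surface films and filter. Read equal volumes at 490 nm, blanked on LB.
6. Work out 100 × [1 − (S − B)/C] to get percent bound. S is the clone's filtrate, B is its undyed copy, and C is the filtered cell-free dye medium. Account for biomass wherever growth differs.
7. Save some dispersed culture before filtering and plate it on gentamicin and plain agar. The ratio of those counts estimates plasmid retention.

Poor retention can cost you real hits. If it is low or varies between clones, use a shorter run, chromosomal constructs, or another marker whose antibiotic behaves well in the sterile pilot.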